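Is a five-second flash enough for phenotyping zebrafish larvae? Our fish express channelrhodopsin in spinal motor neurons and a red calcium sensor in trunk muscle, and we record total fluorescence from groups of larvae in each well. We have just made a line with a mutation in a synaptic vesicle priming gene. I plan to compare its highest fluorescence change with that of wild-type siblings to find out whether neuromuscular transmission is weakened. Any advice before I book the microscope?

**Best answer:** Keep the light on much longer and measure how the response fades. In pooled C. elegans recordings, priming mutants can reach a normal calcium peak with almost no evoked synaptic current, probably because the muscle compensates by becoming more excitable. Prolonged drive reveals an earlier decline, presumably as usable vesicles run out. A short flash could therefore make badly affected fish look healthy.

1. Record a baseline, then stimulate for about two minutes, using at least three independent clutches.
2. Remove the offset caused by blue light. Confirm that larvae without channelrhodopsin give flat corrected traces.
3. Calculate N(t) = ΔF(t)/ΔF(peak) for each well.
4. Plot mutant minus sibling N(t), and look for negative values after the peak.
5. Average N(t) over a late window. A lower mean indicates more fatigue.

This pattern comes from a few worm alleles, and the timing may differ in fish. Try 90–120 seconds in a pilot with a known release-deficient control, adjust, and then fix the window. Also report peak size and time to peak, since small or slow responses can appear sustained. Establishing a priming defect will require electrophysiology.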